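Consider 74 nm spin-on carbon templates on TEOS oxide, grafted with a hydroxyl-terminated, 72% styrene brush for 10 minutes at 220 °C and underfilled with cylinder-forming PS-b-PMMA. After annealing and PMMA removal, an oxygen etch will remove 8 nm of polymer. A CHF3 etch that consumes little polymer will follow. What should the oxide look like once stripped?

Two materials bound this cavity, and identical treatment need not give them identical affinities. If the lower surface attracts the core-forming block, it can acquire its own film of that block, with the linked outer block banked above.

Here the walls favor PS and the floor favors PMMA, possibly because the oxide grafts less densely. An 8 nm etch will end within the buried polymer, so expect largely unpatterned oxide, easily mistaken for a failed CHF3 step.

The obstacle is a PS plug tens of nanometers thick beneath each apparently open hole, which the styrene-rich brush does not prevent. Measure it by cross-sectional TEM after PMMA removal. Extend the directional oxygen etch to the full residue thickness divided by the in-hole rate, add overetch, and check that sufficient mask will remain before etching the oxide.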